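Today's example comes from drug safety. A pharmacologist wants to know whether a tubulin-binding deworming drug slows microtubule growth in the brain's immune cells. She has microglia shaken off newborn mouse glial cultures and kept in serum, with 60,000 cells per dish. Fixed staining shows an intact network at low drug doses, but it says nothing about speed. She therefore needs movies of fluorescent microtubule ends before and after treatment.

A hasty assessment would conclude that she needs mRNA, or a microglia-evolved capsid and five to seven days. That overstates the wait about threefold, in cells best used within four days of plating. Resistance to AAV depends on the capsid and the setting, and these cultures are readily transduced by ordinary catalogue AAV-DJ.

She should order it single-stranded, with CBh driving an eGFP-tagged plus-tip-binding peptide, and add 5 × 10^4 vector genomes per cell. Volume is cell number times dose divided by titer, so each dish takes 3 µL at 10^12 genomes/mL. Two days later, she films. The signal should be faint and even, which suits tracking, so she should resist adding more for brightness.

Inflammatory markers should stay at baseline. However, the support comes from one laboratory, and experience elsewhere is mixed. Before testing the drug, she should try that dose, a third of it and triple it, keeping the lowest with trackable comets. She should also compare inflammatory transcripts with and without virus, using LPS as a positive control.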